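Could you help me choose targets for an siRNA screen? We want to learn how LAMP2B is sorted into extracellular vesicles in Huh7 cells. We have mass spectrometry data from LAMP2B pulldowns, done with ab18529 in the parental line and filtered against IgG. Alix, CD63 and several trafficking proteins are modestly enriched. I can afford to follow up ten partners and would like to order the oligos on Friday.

Hold the order, because your ranking could fill the screen with LAMP2A's partners. Your antibody can recover considerable LAMP2A, and both Alix and CD63 associate with that isoform. Neither IgG filtering nor shared luminal peptides will reveal the mixture.

Run leftover eluate on a blot with the LAMP2A antibody ab18528, as the extent of co-capture in your cells is uncertain. If it is there, redo the pulldown in an exon 9A knockout that still expresses LAMP2B and your candidates. Choose your ten from hits that remain there but drop out of LAMP2B-null pulldowns.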